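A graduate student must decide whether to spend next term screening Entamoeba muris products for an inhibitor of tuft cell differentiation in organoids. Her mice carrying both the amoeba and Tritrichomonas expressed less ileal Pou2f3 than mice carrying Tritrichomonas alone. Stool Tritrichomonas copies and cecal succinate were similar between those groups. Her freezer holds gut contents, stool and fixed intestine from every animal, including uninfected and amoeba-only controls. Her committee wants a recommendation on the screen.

**Question 1. Do her results justify searching for an inhibitor?**

They do not yet justify it. The screen assumes that an equal protist population provoked a smaller response, and she has not measured that population where it counts. Tritrichomonas can decline in the cecum with no visible change in stool, and tuft transcripts follow the cecal level. Succinate in the cecum can remain high during a weaker response, even in clarified supernatant. She could spend a term seeking a molecule to explain what fewer protists already explain.

**Question 2. What should she do with the frozen material?**

She should assay the cecal contents, with matched stool for comparison. Ileal contents amplify too erratically to be useful. She bead-beats about 150 mg, heats it at 95°C for five minutes, bead-beats again and purifies the DNA. She then quantifies each protist's ribosomal DNA by qPCR, using a purified amplicon series from 10⁷ copies downward. The stock's copies/µL equal (ng/µL × 6.022 × 10¹⁴)/(660 × base pairs). Results stay in copies, because life stages differ in genome content.

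Next she graphs Pou2f3 against each sample type, mouse by mouse, and models expression on cecal burden, group and sex. DCLK1 staining of whole distal rolls, assessed within each sex, checks whether cell numbers agree.

**Question 3. Which outcome would support the screen?**

Lower expression in co-infected mice at comparable cecal burdens would make it worth considering. She could first supply 100 mM succinate in drinking water for four weeks, with and without the amoeba. Blunted hyperplasia would strengthen her case, whereas a normal response at that dose would leave partial inhibition open.

If both groups share one line and co-infected mice have lower burdens, she should postpone the screen. That conclusion is only an association, and it does not exclude suppression, microbiota changes or reduced ileal succinate.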